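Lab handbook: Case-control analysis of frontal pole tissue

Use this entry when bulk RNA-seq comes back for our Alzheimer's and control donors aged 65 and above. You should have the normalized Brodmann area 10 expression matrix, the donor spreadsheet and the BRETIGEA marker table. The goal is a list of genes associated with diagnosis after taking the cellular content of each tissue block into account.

1. Compute median pairwise correlations among each type's top 100 markers, because even unrelated genes produce scores. As rough guidance, 0.4 or above is workable. Oligodendrocyte progenitors (OPCs) typically give about 0.1.
2. Rescore 100 times with 50 random markers from the top 500 (for OPCs, 25 from 250), and correlate the repeats. A trustworthy estimate survives changing its markers.
3. Leave out types that perform poorly twice, since their scores are unreliable. Our default excludes OPCs and adjusts for astrocytes, endothelial cells, microglia, neurons and oligodendrocytes.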